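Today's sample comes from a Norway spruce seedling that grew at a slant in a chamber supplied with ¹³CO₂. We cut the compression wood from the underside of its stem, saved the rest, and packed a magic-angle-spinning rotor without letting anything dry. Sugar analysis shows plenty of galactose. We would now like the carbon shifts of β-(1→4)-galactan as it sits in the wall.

Most of you would try direct-polarisation INADEQUATE with fast recycling. That favours mobile chains, but compression wood galactan is relatively immobile and disordered even when never dried, so its broad lines overlap cellulose. Instead, record cross-polarisation proton-driven spin diffusion spectra, with 30 ms mixing, of both compression and opposite wood. Scale them on cellulose at 89 ppm. Then subtract opposite-wood slices from compression-wood slices at galactose C4: 78.5 ppm reveals the 4-linked residues, and 69.5 ppm the terminal ones. The evidence comes from pine, so first check that your spruce lacks sharp galactan lines under fast-recycled direct polarisation.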